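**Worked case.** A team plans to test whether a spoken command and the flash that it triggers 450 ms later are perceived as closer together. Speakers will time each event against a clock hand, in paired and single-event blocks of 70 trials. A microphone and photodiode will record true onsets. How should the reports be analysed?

Variable lag in the voice trigger might seem the main threat, but both onsets are measured directly.

Less obvious is that repeated measurements need not come from one process. When only some carry an effect, pooling makes it seem mild and widespread. Thus a diet that mainly reduces early deaths in worms can look unimportant in a test covering all ages.

With keypresses and tones, a minority of reports can describe the wrong event, and speech may be no different. A rate of 4% would draw each mean inward by about 18 ms here, inviting a false claim of perceptual binding.

Because corrected means cannot decide between these accounts, the team should model each speaker's untrimmed reports. Baselines fix the voice and flash distributions, which alone form the null model. The false-report model draws from the wrong distribution with probability p, shared between judgments. Compare both with causal-inference models of binding, treating AIC differences below about 2.5 as undecided.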